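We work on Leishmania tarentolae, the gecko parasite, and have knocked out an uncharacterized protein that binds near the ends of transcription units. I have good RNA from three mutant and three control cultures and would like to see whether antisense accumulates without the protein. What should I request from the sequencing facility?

The antisense you sequence depends on which molecules survive library preparation. In Trypanosoma brucei, rRNA depletion retains 10–100 times more baseline antisense and exposes the widespread increase following H4v loss. However, it misses the local peaks that poly(A) selection uncovers following base J loss.

Request both preparations, stranded, from each of your six samples. Normalize per million mapped reads, compare mutant with control within each preparation, and inspect unit ends and whole units separately. Leishmania may differ, since J loss causes much stronger readthrough there, so check both fractions before calling termination normal.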